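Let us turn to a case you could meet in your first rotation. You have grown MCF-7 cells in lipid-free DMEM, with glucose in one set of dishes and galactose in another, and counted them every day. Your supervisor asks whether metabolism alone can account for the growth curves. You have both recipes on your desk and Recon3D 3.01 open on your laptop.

Keep the defaults, and your virtual cells eat triglyceride from a sink. Close sinks and demands, as you should, and neither sugar supports growth. Why? Their membranes require three placeholders, Rtotal, Rtotal2 and Rtotal3, that the network cannot build.

So build the bridge first. In the cytosol, reversibly combine one palmitoyl-CoA, one stearoyl-CoA, one oleoyl-CoA and one octadecadienoyl-CoA into four Rtotal-CoA. That ratio is an assumption. Let the product interconvert with Rtotal2-CoA and Rtotal3-CoA. Check that all four donors can be made, avoiding linoleate, and that an unfed model produces no ATP or carbon. Now compare your sugars.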